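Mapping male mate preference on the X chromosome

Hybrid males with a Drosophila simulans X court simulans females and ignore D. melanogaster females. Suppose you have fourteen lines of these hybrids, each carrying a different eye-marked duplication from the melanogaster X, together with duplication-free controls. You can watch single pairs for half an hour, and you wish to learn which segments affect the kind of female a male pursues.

Offering the two pure species may reveal nothing. Rejection probably rests on several redundant cues, so a segment can shift preference while courtship of melanogaster females stays at zero. Use F1 hybrid females, which carry the melanogaster pheromone but are less firmly rejected.

First establish that controls court F1 females occasionally while favoring simulans, and that hybrids with the whole melanogaster X do the reverse. Then divide each line equally between F1 and simulans females, allowing roughly 80 males per target. A male counts if he courts in at least three of the 30 minutes.

Within each line, subtract the fraction courting simulans from the fraction courting F1 females. Look for positive differences, using Fisher's exact test with Holm correction. Take the other lines as your reference, because carriers may court less than half as often as duplication-free males, making ordinary lines appear shifted.

Verify candidates with simulans females perfumed with 7,11-heptacosadiene or solvent alone, since experience with this design is limited. A negative result excludes no region, as duplications miss recessive donor alleles.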